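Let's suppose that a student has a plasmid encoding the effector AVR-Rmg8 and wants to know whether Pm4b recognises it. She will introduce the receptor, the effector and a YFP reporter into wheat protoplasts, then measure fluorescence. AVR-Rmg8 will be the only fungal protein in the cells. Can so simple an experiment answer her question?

Now, Pm4b may make you cautious, and you should remember when that caution is deserved. If you map mildew virulence on Pm4, you arrive at a suppressor, SvrPm4. Put it with Pm4b alone and you see no death. You have to supply the trigger, AvrPm4, and look for death going down.

But look at what is in her cells. There is one fungal protein, and she is asking whether the receptor responds to it. She has no strain difference to explain, and no second fungal protein could mask the response. Pairwise testing is exactly the tool for that.

She needs the normal precautions. Pm4b-V2 is partly autoactive when expressed transiently, so she uses 0.5 pmol of plasmid for each of the two isoforms, with 3 pmol each of effector and reporter. She includes receptor-only, effector-only and reporter-only wells, filled to equal DNA with GUS plasmid. If the pair repeatedly loses more fluorescence than either component accounts for, she can conclude recognition. She should run it as planned.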